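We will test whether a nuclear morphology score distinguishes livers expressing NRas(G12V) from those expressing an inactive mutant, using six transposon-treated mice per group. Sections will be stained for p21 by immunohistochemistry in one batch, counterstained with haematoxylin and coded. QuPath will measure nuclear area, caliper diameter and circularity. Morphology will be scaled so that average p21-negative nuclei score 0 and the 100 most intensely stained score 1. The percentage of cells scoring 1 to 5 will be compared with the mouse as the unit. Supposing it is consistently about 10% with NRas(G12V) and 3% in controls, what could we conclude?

Let's start with what the score does. We use p21 to choose two reference populations, then place every nucleus on that scale by size and shape. With a common scale, coded sections and six mice per group, a consistent 10% against 3% is a substantial difference.

Could the stain itself create it? Dense chromogen can push a detected outline outwards, and NRas(G12V) livers should have more p21-positive nuclei. Suppose, roughly, that we add a quarter of a micrometre all round an 8 µm nucleus. We gain about 13% in area, which is modest beside the 60% or so that accompanies a doubling of nuclear volume. Our anchor at 1 also comes from the darkest nuclei, which carry the most inflation, so the artefact raises the bar that other nuclei must clear. To manufacture seven extra percentage points, we would need a large population stained nearly as heavily as those extreme hundred, or much grosser outline errors. Some bias is plausible, but it is unlikely to supply the whole gap. A look at the segmentation overlays would reveal gross spillover.

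Next we ask what else makes a liver nucleus score highly. Normal polyploid hepatocytes have large nuclei and probably contribute to the 3%, but comparable mice given the same delivery procedure share that background. If active Ras increases ploidy, that is still a real morphological effect. It limits what we can call the individual cells without undermining the comparison.

So we could conclude that the score distinguishes NRas(G12V) livers from inactive-mutant controls, with about three times as many nuclei resembling those of strongly p21-positive cells. That is consistent with oncogene-induced senescence. We shouldn't read 10% as the absolute senescent fraction, since the cutoff is a convention and neither morphology nor p21 alone proves stable arrest.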